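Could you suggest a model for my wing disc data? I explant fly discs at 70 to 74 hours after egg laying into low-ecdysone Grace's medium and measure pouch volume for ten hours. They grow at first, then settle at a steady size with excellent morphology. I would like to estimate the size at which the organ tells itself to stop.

Before fitting a stopping size, repeat the culture with adenosine deaminase at 8.3 ng/ml from dissection. Your medium was designed mainly for older discs, and young ones can stall while looking healthy. The enzyme removes extracellular adenosine, which can suppress proliferation. Its reported benefit is qualitative, so compare late volume growth and mitoses against siblings given vehicle. If treated discs grow for longer, your stopping size depended on the medium. If they do not, investigate oxygen, compression and insulin signalling next. Skip methoprene, which reportedly gave no benefit.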